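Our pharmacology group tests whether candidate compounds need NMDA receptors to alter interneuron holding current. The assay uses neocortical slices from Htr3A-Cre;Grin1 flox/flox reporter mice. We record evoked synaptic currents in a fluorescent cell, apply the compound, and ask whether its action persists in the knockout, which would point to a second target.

1. Calibrate this driver in cortex first. In hippocampal neurogliaform cells, provisional expectations are one quarter null and half with NMDA/AMPA above 1, without improvement by weaning. Near-complete loss under Nkx2.1-Cre is no guide.
2. Obtain every cell's ratio before dosing, because surviving receptors can masquerade as a second target.
3. Judge receptor independence only in cells without NMDA current, since partial loss leaves something to act on.
4. Use fluorescent cells within the matched wild-type range as positive controls, because they experience identical slice conditions.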